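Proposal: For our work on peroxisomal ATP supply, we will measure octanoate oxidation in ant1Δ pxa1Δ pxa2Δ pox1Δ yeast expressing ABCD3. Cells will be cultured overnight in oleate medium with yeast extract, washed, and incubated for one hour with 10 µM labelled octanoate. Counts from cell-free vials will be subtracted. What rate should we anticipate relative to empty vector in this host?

Review: Impurities in the tracer would be most readers' concern, but the cell-free vials account for them. More interesting is that the medium provides a second substrate for the transporter, since substrates sharing a route can suppress each other's passage. Oleate-derived oleoyl-CoA probably does this to ATP at ABCD3, which is why tests of its ATP transport call for ethanol culture.

That interference changes the rate only if ATP supply limits oxidation. This host lacks Pox1p, yeast's sole acyl-CoA oxidase, so β-oxidation stops at its first step however much ATP enters. Competition may well occur, but it cannot affect the answer. Expect background in both strains, keep the oleate medium, and report the result as the assay's oxidation-deficient blank.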